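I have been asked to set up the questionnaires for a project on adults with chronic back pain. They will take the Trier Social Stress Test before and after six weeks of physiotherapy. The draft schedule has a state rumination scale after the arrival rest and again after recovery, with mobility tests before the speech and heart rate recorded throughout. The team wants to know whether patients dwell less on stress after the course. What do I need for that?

I would normally subtract arrival scores and let heart rate confirm the induction. But on repetition, reliable increases among habitual ruminators can drop from roughly 40% to almost none while pulse, stress and negative affect still rise. A third may finish reliably below baseline, yet scores can sink before the speech, hiding a rise.

So I'll add a rumination rating immediately before the stressor and check both baselines at each visit before calling the response absent or reversed. The evidence comes from healthy volunteers, so I'll pilot both exposures in patients.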